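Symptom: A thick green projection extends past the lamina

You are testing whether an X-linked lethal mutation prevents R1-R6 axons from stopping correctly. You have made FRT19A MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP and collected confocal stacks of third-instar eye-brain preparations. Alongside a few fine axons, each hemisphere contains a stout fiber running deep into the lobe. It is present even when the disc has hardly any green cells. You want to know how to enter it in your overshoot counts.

Likely cause: This is probably Bolwig's nerve, the larval optic nerve, which expresses GFP in this system despite Tub-Gal80. Even a preparation with no clones should have one labeled bundle passing through the optic stalk. Scoring it adds a false overshoot to each hemisphere, enough to swamp a real effect when few axons are labeled.

Remedy:

1. Dissect unshocked siblings with the full MARCM genotype to learn what the nerve looks like. Expect the bundle alone, without labeled retinal growth cones in the lamina or medulla. Siblings lacking GFP tell you only about autofluorescence.
2. Find the nerve first in every stack and leave it out of all counts. It starts near the mouth hooks, travels across the eye-antennal disc and down the stalk, and terminates in the larval optic neuropil. None of its cell bodies are in the disc.
3. Accept other fibers only when they connect to a GFP-positive cell body in the disc. Keep clones sparse, and reimage if the disc, stalk or lobe was cropped.
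4. Establish identity with nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. The nerve also expresses Ro-tau-lacZ, so a deep bundle with both GFP and lacZ does not prove mistargeting.
5. Apply identical rules to wild-type FRT19A clones. A few R2-R5 axons close to the nerve enter the medulla even in normal animals, and your mutant must exceed that background.

Verification: Discs with no green cells should now give an axon count of zero.

Related symptoms: If the nerve is missing, check for dissection damage, a stack that is too shallow, or loss of the driver or reporter. If all photoreceptors are green, check for missing Gal80. Keep samples in which only the nerve is green.

Limits: The evidence for this pattern is qualitative and limited, and its cause has not been tested. Repeat step 1 whenever you change driver, Gal80 insertion or stage.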